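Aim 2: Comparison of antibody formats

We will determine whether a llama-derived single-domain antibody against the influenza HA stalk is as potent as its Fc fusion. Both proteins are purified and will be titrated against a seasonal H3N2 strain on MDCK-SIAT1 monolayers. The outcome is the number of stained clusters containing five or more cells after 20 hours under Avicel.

The customary design would preincubate, infect and wash. That misses inhibition of spread, which clusters also require, and can inflate a stalk binder's EC50 roughly tenfold. Our primary analysis will therefore use wells with each protein also at full concentration in the overlay. We will fit 100 × (1 − treated/untreated clusters) against log molar concentration and compare EC50s. Because the timing effect is unconfirmed for these formats, triplicate overlay-only and washout series will run alongside. Preincubation will be dropped only where overlay-only and continuous EC50s agree within replicate variation.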